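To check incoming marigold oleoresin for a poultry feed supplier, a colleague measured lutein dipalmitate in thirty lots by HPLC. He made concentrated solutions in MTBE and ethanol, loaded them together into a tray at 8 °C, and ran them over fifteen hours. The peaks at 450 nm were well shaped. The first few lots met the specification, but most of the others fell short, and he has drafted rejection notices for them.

He should hold the notices. Very apolar esters can lose much of their signal within hours in a cold tray, probably by crystallizing despite the MTBE, so late vials may read falsely low. Lutein dipalmitate needs its own check: he should warm a late vial to room temperature, mix it and reinject. Recovery supports precipitation. He should then rerun fresh solutions with the tray at 20 °C, relying on 0.1–0.2% butylated hydroxytoluene against oxidation, once hourly injections of the strongest solution show no trend over fifteen hours.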